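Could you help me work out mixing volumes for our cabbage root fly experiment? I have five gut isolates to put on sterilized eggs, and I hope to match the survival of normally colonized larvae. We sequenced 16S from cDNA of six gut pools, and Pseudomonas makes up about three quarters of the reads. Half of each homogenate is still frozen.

Sequence DNA from those homogenates before mixing anything. Because rRNA per cell varies, cDNA may exaggerate Pseudomonas or wrongly rank it first. Copying those proportions could make useful strains worse for survival than no bacteria.

Give each isolate its mean DNA abundance divided by the five members' total, and use that fraction as its volume share after matching viable densities.

Findings elsewhere are mixed, so test survival and weight in replicate dishes alongside germ-free and naturally colonized larvae. If performance disappoints, try lowering the leading strain's share first.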